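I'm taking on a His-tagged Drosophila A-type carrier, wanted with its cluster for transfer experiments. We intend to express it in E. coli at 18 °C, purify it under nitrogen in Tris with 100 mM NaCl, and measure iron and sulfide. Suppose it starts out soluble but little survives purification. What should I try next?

My instinct would be to vary everything except the protective measure. A precaution that is never varied can't be identified as the problem, however long I troubleshoot.

Here that means the nitrogen atmosphere. Tagged mouse ISCA1 can precipitate anaerobically but remain soluble and loaded in air. The reason is unknown and other labs report mixed outcomes, so this is only a lead to check. Ignoring it, though, could mean discarding a good fly construct.

Since anaerobic handling isn't necessarily safer, I'd next purify half a pellet in air and half under nitrogen, changing no buffers. Spectra come before yields, as air can change a bound cluster's type or site. With matching UV-visible spectra, I'd take the better recovery of soluble, loaded protein. With differing ones, I'd stay anaerobic and explore buffers. With protein only from air, I'd verify the cluster type by whole-cell Mössbauer spectroscopy before running transfers under nitrogen.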